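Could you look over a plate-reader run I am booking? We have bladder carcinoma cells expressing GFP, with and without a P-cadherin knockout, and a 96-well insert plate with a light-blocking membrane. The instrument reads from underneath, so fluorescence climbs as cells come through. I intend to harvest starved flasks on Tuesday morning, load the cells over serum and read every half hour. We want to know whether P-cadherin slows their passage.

Load the plate on Monday evening instead. Harvesting pulls junctions apart, and controls placed straight over serum may cross before rebuilding them. Their curve could then match the knockout's, however often you read it.

1. Wash the cells into medium lacking serum, insulin and IGF1.
2. Multiply the manufacturer's membrane area by 120,000 cells/cm² to get a starting number per well. Neighbours must touch.
3. Leave them on the membrane for 12 hours, with that medium above and below. This replaces starvation in the flask.
4. On Tuesday, lower the insert plate gently into a receiver containing 10% serum. Read immediately to record overnight crossing, then follow the rise.
5. Divide the knockout's gain in signal by the control's within each run, correcting for any difference in brightness per cell.

Before booking, stain pilot wells for P-cadherin at the intended transfer time. You need viable controls with staining along shared borders. The evidence for this approach comes from NECTIN1 in melanoma, and your line may need different timing or may not form junctions when starved. Without that staining, overlapping curves are inconclusive.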